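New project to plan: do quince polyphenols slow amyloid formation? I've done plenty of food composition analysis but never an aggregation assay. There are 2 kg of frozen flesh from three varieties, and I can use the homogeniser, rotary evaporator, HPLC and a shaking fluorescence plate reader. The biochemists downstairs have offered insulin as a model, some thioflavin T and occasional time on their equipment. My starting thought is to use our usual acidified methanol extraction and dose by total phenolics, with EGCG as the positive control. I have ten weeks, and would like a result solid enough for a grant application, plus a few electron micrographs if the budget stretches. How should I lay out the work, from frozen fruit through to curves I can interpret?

Keep your extraction, but add a C18 cleanup and confirm inhibition without thioflavin T (ThT), because polyphenols can lower its fluorescence without preventing fibrils.

1. In weeks 1 and 2, make three independent 20 g extractions per variety, plus a fruitless blank. Evaporate below 40 °C, load onto C18, wash with water and elute with methanol to reduce sugars, acids, pectin and protein. Dry, redissolve, measure total phenolics and run HPLC. Freeze single-use aliquots. In apple, thaumatin-like protein survives acidified methanol and may itself slow aggregation, so check your quince before and after C18 by reducing SDS-PAGE with Coomassie, loading the equivalent of 20 to 35 mg of flesh. If a band persists, remove it by ultrafiltration and remeasure phenolics.

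2. Meanwhile, get insulin alone behaving reproducibly. Start with fresh, filtered insulin at 1 mg/mL in 25 mM HCl, 100 mM NaCl and 20 µM ThT. Use 150 µL per well in a tightly sealed black plate, avoiding the edges. Shake intermittently at 60 °C, reading every ten minutes for 24 hours (excitation 440 nm, emission 485 nm). If your reader stops at 45 °C, allow two or three days.

3. In weeks 3 to 6, test 1, 3, 10, 30 and 100 µg/mL gallic acid equivalents in quadruplicate on three days, matching solvent at 1% or less. Include vehicle controls, extract without insulin, and 10 to 200 µM EGCG. EGCG can be weak in acid, so check it early.

4. In weeks 7 and 8, spin down endpoint samples and measure soluble insulin by HPLC. Take the control, best extract and extract alone for negative-stain electron microscopy.

5. Keep weeks 9 and 10 for repeats and analysis. Report lag time and half-time relative to each plate's control, treating extractions as your replicates.

A dose-dependent delay, with more insulin still soluble when the control plateaus, is your grant figure. A lower plateau alone could be interference, so on your first extract plate, add extract to finished fibrils and look for an immediate drop.

If physiological relevance matters, repeat the best extract at pH 7.4 and 37 °C, expecting slower aggregation and some polyphenol oxidation. If lag times scatter badly, seed with 1% sonicated fibrils, though this mainly tests growth.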